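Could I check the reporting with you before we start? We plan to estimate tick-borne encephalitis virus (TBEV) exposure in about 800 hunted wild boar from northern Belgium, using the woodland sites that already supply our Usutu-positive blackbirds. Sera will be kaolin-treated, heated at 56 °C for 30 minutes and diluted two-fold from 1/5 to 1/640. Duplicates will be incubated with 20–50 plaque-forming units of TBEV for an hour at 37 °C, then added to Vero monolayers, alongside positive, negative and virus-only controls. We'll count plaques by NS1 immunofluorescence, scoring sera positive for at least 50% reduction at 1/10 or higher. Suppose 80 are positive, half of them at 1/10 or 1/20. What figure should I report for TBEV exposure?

Consider an antibody in a boar from those woods. Usutu virus circulates there and mosquitoes feed on boar, so it may well have been raised against Usutu's envelope protein. It largely survives kaolin and heating, which remove nonspecific inhibitors and complement. It then spends an hour, barely diluted, with a small dose of TBEV bearing conserved flavivirus epitopes. If it blocks just half the infections, that boar scores positive, and NS1 staining cannot reveal what elicited it.

Usutu and TBEV belong to different serocomplexes, so cross-neutralization should be weak and is unlikely to explain most high titres. But your cutoff admits weak activity, and half your positives sit at 1/10 or 1/20. That is enough to inflate the estimate as much as roughly twofold, although some could be real, waning TBEV responses.

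I would report 10% (80/800) as TBEV-neutralizing reactivity, which probably overstates exposure, and add that 5% reached at least 1/40. Neither is a confirmed exposure figure. Titrate the positives in parallel against TBEV and Usutu, ideally also West Nile virus, extending dilutions where needed. Report as TBEV exposure the number with at least fourfold higher TBEV titres, divided by 800, and list unresolved sera as undetermined flavivirus exposure.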